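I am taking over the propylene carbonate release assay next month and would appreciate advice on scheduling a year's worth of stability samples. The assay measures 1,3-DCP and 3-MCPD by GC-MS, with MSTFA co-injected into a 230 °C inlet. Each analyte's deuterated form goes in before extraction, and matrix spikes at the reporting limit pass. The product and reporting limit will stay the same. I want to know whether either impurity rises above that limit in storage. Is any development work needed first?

You need no development work for this study. Inlet temperature does deserve attention when someone builds a new sandwich method for these compounds, or cannot reach the required limit. In that setting, a constant inlet near 100 °C gives a stronger response than one at 200–250 °C. The outcome differs from lab to lab, so the developer compares raw peak areas at cool and hot settings and takes the best.

Your assay already meets its purpose. The deuterated compounds enter before extraction, so proportional losses during preparation, reaction and transfer cancel in the ratios. The passing matrix spikes show that enough signal remains at your reporting limit in this very material. That holds whatever may be causing losses in the inlet, and extra sensitivity would not alter which samples exceed the limit.

At each storage time point, add the deuterated standards as written, run your usual calibration, blanks and spikes, and calculate concentrations from the area ratios. Keep the inlet at 230 °C for the whole year and put the first samples on the schedule.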